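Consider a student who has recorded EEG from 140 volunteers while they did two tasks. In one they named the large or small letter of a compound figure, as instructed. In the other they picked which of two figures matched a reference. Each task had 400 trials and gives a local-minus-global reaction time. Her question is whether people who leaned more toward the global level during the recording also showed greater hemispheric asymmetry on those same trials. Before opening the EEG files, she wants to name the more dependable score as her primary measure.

Compute each score's split-half reliability, because that is what should decide her choice. Within each task and level, divide every person's correct trials at random into two halves. In each half, subtract the median global reaction time from the median local one. Correlate the two half-scores across people, repeat over many random splits, and call the average h. The reliability of the full score is 2h/(1+h).

Now, when would that ranking mislead her? It would do so if she needed the score to describe these people next week. Retest correlation is roughly stability × √(reliability₁ × reliability₂), where stability is the correlation between error-free scores on the two occasions. Instructed letter tasks can be very consistent within a sitting and still retest at only 0.3 to 0.4, probably because a passing state affects both halves. Undirected matching appears to hold up much better, so the order can reverse.

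But look at what she is asking. The brain signal and the behavior come from the same trials, and her question concerns bias during that recording. A passing state is part of what she wants to measure, and there is no interval over which stability could matter. With 400 trials per task, she is also well clear of the trouble that comes from taking medians of a handful of responses.

So she goes ahead in the ordinary way. Before finalizing the figures, she checks accuracy in each level-by-congruence cell of the letter task, since values below 0.6 can reveal someone answering the wrong level. She resamples participants to put an interval on each reliability and on their difference. She takes the more reliable score, or the one closer to her hypothesis if they cannot be separated. Then she correlates it with asymmetry from that task's trials and reports the result as an association for that task during that session.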